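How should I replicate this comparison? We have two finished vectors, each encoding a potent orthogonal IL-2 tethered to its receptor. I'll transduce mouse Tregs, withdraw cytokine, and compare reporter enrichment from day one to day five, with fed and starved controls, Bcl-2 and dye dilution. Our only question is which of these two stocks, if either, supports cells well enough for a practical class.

Potent ligands fixed to their own receptors can disappoint, possibly because early binding gets the receptor destroyed. In these cells, a much weaker variant can make the better fusion. That misleads people when they let soluble potency stand in for fusion performance, or judge all fusions by the strong ones.

Your question concerns only these two stocks, however, and you are measuring their sustained function directly. Any penalty for tight binding is properly part of the result.

Replicate as usual. Split each mouse's cells between both vectors and the controls, starting with three or four mice. Average technical wells, and compare log enrichment ratios paired by mouse.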